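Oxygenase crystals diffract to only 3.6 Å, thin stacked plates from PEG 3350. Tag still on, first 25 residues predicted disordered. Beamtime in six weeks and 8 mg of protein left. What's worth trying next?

Your best bet is a construct lacking both the tag and the disordered N-terminus, since flexible ends often spoil packing. Start cloning now, with two or three start points around residues 20 to 28, guided by AlphaFold, and a cleavable tag. Finish with size exclusion and aim to have trays set by week three.

Meanwhile, use about half your remaining protein on the current crystals. Cleave the tag if you can, or try in situ proteolysis with chymotrypsin at 1:1000 by weight. Add cofactors to order the active site. If the enzyme is ketoglutarate dependent, use 1 mM MnCl2 and 5 mM ketoglutarate or N-oxalylglycine, with substrate if available.

Stacked plates often respond to microseeding. Crush some, dilute the seeds from 1:100 to 1:10,000, and seed into drops with PEG 2 to 4 percentage points lower. Also run an additive screen and seed into fresh sparse matrix screens to find another crystal form. At 10 mg/mL and 200 nL per drop, each plate takes only about 0.2 mg. Save seeds for the truncated protein.

If you have X-ray access, shoot one crystal at room temperature. Better diffraction there implicates cryoprotection, so introduce 20% ethylene glycol stepwise. Should plates be all you get, separate single ones, mount them in mesh loops and raster with a microfocus beam.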